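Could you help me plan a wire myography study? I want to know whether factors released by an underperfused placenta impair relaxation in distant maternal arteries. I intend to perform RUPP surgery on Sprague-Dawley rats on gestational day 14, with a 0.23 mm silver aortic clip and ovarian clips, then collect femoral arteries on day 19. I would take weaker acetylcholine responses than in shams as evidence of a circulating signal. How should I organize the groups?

Change the operation before assigning groups, because your femoral arteries lie downstream of the aortic clip. That clip cuts aortic flow by about 85% in the first minutes, much more than the 35–40% people associate with RUPP. Weak relaxation could then reflect the vessel's own loss of blood supply, and a sham comparison could not separate that from a placental signal.

1. **Leave the aorta unclipped.** On day 14, put clips with 0.10 mm gaps on the left and right uterine arteries and the left and right ovarian arteries. This keeps aortic flow intact and produces about the same pressure rise as conventional RUPP. It is the change that matters most.

2. **Prepare matched shams.** Give them the same anesthesia and dissection, with the clips placed on fat, and randomize dams between the two groups.

3. **Do not substitute a looser aortic clip.** A gap near 0.43 mm is a practical starting guess for an acute 35–40% reduction, and it needs probe calibration and a fresh pressure check. Even on target, it would restrict the arteries you want to study.

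4. **Budget for fetal loss.** The four-clip operation is no milder for the uterus, and litter size falls by more than half. Record viable fetuses for each dam.

5. **Measure the maternal outcome.** Take blood pressure before collection on day 19. Measure urinary protein and fetal weight if you want to make claims about them, because neither operation reliably changes them.

6. **Run the myography blind to group.** Use matched preconstriction and treat the dam as the experimental unit.

This design removes aortic obstruction as an explanation for impaired relaxation. To attribute any impairment to something in the blood, add an experiment exposing arteries from unoperated dams to plasma from each group. Start by ordering four 0.10 mm clips per animal.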